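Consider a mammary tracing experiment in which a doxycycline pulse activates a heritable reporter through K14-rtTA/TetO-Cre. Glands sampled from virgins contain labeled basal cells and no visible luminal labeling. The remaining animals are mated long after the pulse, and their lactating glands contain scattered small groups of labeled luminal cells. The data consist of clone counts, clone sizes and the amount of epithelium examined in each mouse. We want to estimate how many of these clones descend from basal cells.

Start by measuring the same clone density in never-induced mice with every transgene, matched for reproductive stage and parity. The need for this follows from the three ways a luminal clone can acquire its label.

Let B be the density of clones descended from basal cells marked during the pulse. Let P be the density from rare luminal cells marked during the pulse, and L the density from recombination without doxycycline. While clones are sparse, these contributions add:

Induced density, I = B + P + L.

Reading I as B assumes that both other terms vanish. However, this driver can leak in luminal cells during pregnancy, so L may account for all of I. Virgin samples precede that event, washout does not prevent it, and negative K14 staining cannot exclude a past burst of Cre.

Animals that never received a pulse have neither B nor P, which gives:

Never-induced density, N = L, and therefore I − N = B + P.

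For each mouse, divide luminal clones by the epithelium examined, also recording clone sizes and the labeled luminal fraction. Subtract the group means. The standard error is √(s₁²/n₁ + s₂²/n₂), where each s is a group's standard deviation and each n is its number of mice. A difference indistinguishable from zero gives no support for basal origin.

A positive difference still contains P, so inspect each clone's neighbors. Finding no labeled basal cell favors luminal recombination, although finding one is uninformative when most are labeled. Then label luminal cells almost completely with another driver, checked separately for leak. Appreciable basal input predicts dilution of that label through pregnancy. Score ducts and alveoli separately, and exclude expansion of unlabeled luminal cells before crediting any decline to B.

L must be measured locally because the evidence for it is thin and qualitative. Until then, report the clones as probable leak.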